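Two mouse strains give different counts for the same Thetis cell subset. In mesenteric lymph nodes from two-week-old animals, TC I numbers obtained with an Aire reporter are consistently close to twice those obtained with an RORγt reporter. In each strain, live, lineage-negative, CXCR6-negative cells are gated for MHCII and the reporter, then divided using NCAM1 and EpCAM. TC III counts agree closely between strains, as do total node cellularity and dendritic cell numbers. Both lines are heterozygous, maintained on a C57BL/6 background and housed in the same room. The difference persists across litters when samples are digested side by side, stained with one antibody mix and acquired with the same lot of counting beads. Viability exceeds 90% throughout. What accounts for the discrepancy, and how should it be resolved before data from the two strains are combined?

The RORγt reporter is very probably undercounting. TC I expresses the least RORγt of the four subsets, and at this age and site a reporter gate can miss about half, including cells that an Aire reporter still detects. TC III expresses Aire and more RORγt, so its agreement fits and argues against a general recovery problem. The missed fraction may vary by line, so I would test three explanations in this order.

1. To check for undercounting, regate both strains without the reporter, counting all Lin− CXCR6− MHCII-high NCAM1+ cells as TC I. Set NCAM1 with a fluorescence-minus-one control. Equal totals, with only about half positive for the RORγt reporter, support this explanation. Check the negative cells by staining Aire, remembering that nuclear fixation can quench fluorescent proteins. RORγt antibody is unlikely to recover them, and RORγt-Cre fate mapping misses most.

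2. The Aire gate may include other cells, such as CCR7+ dendritic cells or cells retaining reporter after Aire switches off. If doubt remains, sort that gate for single-cell sequencing and check whether the Rorc-low cells carry the full TC I programme. If they do not, tighten the gate.

3. If totals still differ, one allele may alter TC I abundance, particularly if the insertion disrupts a gene copy. Compare each line with wild-type littermates using the antibody-only gate.

If the colours differ, crossing the reporters shows their overlap directly within one animal.

Combine TC I data only once the shared, reporter-independent definition gives matching counts. Give each animal's total and both reporter fractions, and retain strain as a factor in the analysis. Until then, report the strains separately, without applying a twofold correction, since RORγt expression can change independently of cell number.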